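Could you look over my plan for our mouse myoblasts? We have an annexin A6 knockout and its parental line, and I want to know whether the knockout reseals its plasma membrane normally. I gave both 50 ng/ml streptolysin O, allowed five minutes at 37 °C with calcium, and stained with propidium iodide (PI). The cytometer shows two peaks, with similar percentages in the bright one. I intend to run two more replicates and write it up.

Change the design before replicating. Myoblasts that only partly reseal admit a little PI, so they shift the dim peak rightward or land between the peaks. A valley gate scores them as repaired. Five minutes after a mild wound, slow cells may also have caught up.

1. Bind toxin for five minutes on ice at 0, 50, 100, 200 and 300 ng/ml.
2. Warm with calcium for one to two minutes, chill, then stain for five minutes. Keep a five-minute repair set to distinguish delay from lasting failure.
3. Gate at the 99th percentile of each line's no-toxin peak, excluding dead cells, and hold that gate across doses.
4. Report 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above it with and without toxin.

Compare the lines where parental cells are just starting to fail, and confirm equal wounding in calcium-free tubes. Results vary between laboratories, so check this in your myoblasts by overlaying treated and untreated histograms and imaging attached cells.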